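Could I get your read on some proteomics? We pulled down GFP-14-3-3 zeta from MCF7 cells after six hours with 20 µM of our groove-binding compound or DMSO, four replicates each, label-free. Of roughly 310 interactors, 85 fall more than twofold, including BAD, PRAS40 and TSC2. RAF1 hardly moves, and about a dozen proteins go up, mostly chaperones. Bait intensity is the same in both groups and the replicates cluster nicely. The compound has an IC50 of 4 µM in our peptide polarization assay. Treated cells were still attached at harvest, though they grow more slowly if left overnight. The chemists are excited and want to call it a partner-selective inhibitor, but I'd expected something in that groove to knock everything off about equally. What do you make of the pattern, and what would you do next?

I wouldn't call it partner-selective yet. A groove competitor needn't remove everything equally, and I see three likely contributors:

- Partners differ in affinity and avidity. At only five times the biochemical IC50, cellular occupancy is probably partial. Weak binders go first, while RAF1 can hold the dimer through both pS259 and pS621.
- Phosphorylation may have fallen. BAD, PRAS40 and TSC2 all bind through AKT sites, which is a conspicuous pattern. Six hours is ample for off-target pathway inhibition, and this is my leading suspicion for those three.
- The cells may be stressed. Extra chaperones and slower growth fit that, or some bait destabilization.

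First, blot inputs for AKT pS473, PRAS40 pT246, TSC2 pT1462 and their totals at 30 minutes, two hours and six hours. Early loss of phospho-AKT points upstream. Loss of the client sites alone is ambiguous, because 14-3-3 protects them from phosphatases.

Alongside, titrate compound into untreated lysate with phosphatase inhibitors, using R18 peptide as a general groove competitor. The same order of loss with both suggests ordinary competition. If only R18 works, suspect an indirect cellular effect. A reproducibly different order would support real selectivity.

For the next proteomics run, shorten treatment to an hour and add an AKT inhibitor, an inactive analogue and total proteomes. Meanwhile, check whether your 85 are enriched for known AKT substrates.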